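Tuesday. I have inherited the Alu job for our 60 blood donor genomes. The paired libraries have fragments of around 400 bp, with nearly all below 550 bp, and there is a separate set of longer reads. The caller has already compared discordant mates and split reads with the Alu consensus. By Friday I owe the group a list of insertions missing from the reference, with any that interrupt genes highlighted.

My SINE/Alu track won't suffice. Alu's ancestor, 7SL, also matches the consensus but is filed under srpRNA, and a few impostors could dominate my gene list. I'll remove everything within 200 bp of 7SLRNA entries.

Our longest ordinary fragments can look discordant and reach reference Alus, defeating a small pad. Calls with only paired support therefore get a 550 bp exclusion on each side of those. Long split reads with unique anchors are spared that one, since fragment size is irrelevant to them.

Neither width is proven best, so I'll plot call density against distance.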